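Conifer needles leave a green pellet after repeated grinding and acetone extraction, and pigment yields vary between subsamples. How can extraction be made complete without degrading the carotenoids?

A green pellet usually means that tough needle tissue is incompletely broken, so improve the grinding first.

1. Cut frozen needles into 1 to 2 mm pieces and mill them to flour with steel balls in jars cooled in liquid nitrogen, using two or three 30 second bursts. Pool needles of one age class and subsample the powder to reduce scatter.
2. Weigh 30 to 50 mg without thawing and add a pinch of calcium carbonate, because needle acids damage violaxanthin and chlorophyll.
3. Add 1 mL of cold 80 to 90% acetone containing 0.1% BHT, shake, and leave for 10 minutes on ice in dim light. Freeze-dried material needs this water to extract well.
4. Centrifuge cold for 5 minutes, then re-extract two or three times with pure acetone to recover β-carotene. Stop when the extract is colourless and the pellet is beige.
5. Combine, make up to a known volume, filter through PTFE and analyse that day, or store at −80 °C.

If green persists, try methanol or an overnight soak in DMF at 4 °C, in the dark and with proper skin protection. Avoid hot DMSO.

Run one final extract separately, aiming for under 2% of the total pigment. Pheophytin or auroxanthin peaks indicate acid damage and call for more neutraliser or less tissue.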